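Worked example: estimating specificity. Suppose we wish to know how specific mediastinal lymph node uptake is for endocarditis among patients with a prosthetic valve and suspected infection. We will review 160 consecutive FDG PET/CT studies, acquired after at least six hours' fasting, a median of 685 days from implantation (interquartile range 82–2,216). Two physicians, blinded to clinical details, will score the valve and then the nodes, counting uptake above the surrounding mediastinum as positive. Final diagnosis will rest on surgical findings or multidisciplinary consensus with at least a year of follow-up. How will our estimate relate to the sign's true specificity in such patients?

Specificity is the proportion of patients without endocarditis whose nodes are scored negative. Consecutive sampling gives us the patients in whom the sign would actually be used, blinding keeps clinical knowledge out of the scoring, and surgery or prolonged follow-up provides a reasonable reference diagnosis.

We might worry that sterile inflammation from implantation makes nodes take up FDG. This is most plausible in the first weeks to months. About a quarter of our scans fall within three months, while the median is nearly two years. More importantly, a reactive node in an uninfected patient is a real false positive of the sign, and we will count it as one. Surgery could lower the true specificity, but it would lower our estimate along with it. That would mislead us only if we applied the figure to a quite different population, such as exclusively early postoperative patients.

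Our estimate should therefore approximate the true specificity in such patients, within sampling error. If about half prove free of endocarditis, the 95% interval will extend roughly ten percentage points either way.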